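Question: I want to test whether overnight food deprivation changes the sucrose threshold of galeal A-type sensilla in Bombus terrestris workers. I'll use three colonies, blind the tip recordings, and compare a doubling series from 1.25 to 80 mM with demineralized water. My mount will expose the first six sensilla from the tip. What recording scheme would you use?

Best answer: Your design treats the vehicle as doing nothing. If a vehicle triggers the response under study, that activity disappears into the baseline, and the treatment gets too little credit. A drug-free collagen sponge in rat spinal surgery, for example, attracts macrophages to nearby nerves, so using it as the sole control hides part of what the implant does.

Your vehicle is water, which drives sensilla 4–6 harder than 1–3. Worse, nonstimulating sugars switch that firing off above roughly 10 mM. Assuming that sucrose does likewise, sucrose minus water equals sugar spikes gained minus water spikes lost. Thresholds can drift upward, and any effect of deprivation on water firing could pass for altered sugar sensitivity.

Use sensilla 1–3 in every fed and deprived bee. Water spikes in 4–6 can't be sorted from the main sugar neuron's, and no blank subtraction or additive position term will track their decline. Give water first, then the series, at least three minutes apart. Count from 0.1 to 1.1 seconds after the contact artifact, and keep each sensillum's counts separate, nested within bee.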